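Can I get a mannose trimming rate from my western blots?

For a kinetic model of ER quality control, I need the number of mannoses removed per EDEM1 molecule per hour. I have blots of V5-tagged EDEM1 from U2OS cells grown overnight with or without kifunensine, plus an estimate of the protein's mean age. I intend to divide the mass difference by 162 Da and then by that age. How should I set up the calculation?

Best answer: Fix the numerator first. Prolonged kifunensine can leave overexpressed EDEM1 shifted even after deglycosylation, so you could be counting polypeptide as sugar. One unconfirmed explanation is retention of its slowly removed signal sequence, which weighs about as much as the expected mannoses.

Evidence is sparse, so check your samples. Digest denatured aliquots of both to completion with PNGase F, and blot them side by side along with undigested aliquots. Then use:

Mannoses ≈ (undigested gap − digested gap, in Da) / 162.

Carry only that estimate into your model, and treat it as rough because gel masses are approximate.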